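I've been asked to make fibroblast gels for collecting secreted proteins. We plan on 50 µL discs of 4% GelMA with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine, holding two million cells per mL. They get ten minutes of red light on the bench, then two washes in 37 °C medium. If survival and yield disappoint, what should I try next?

I notice that we stop the reaction once the material is solid, which may be long before it is complete. A network can form from a small share of its ingredients, leaving the rest dissolved around whatever is trapped inside. The conditions after setting then matter as much as those before.

Here most of the DMA may still be free when I add warm medium, and DMA happens to be far more toxic warm than cold, probably because cells take it up faster. I could end up blaming poor secretion when I have killed the producers. Working faster wouldn't be enough, since the monomer still needs time to diffuse out.

So I'll try keeping the cells cold until it has gone. I'll cure at 4 °C, give two ten-minute washes in 3 mL of cold medium per disc, and replace the medium before warming. The evidence comes from one fibroblast line, so I'll stain beside bench-cured discs on days 0, 1 and 7. A cell-free disc must survive an hour at 37 °C to prove that it has crosslinked. Chilling stiffens some GelMA recipes, so I'll also fix the chilling time and measure both sets.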